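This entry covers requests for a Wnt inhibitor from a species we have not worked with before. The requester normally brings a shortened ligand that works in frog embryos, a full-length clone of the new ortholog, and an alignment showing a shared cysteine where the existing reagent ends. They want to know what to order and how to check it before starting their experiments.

Only the alignment supports the proposed endpoint, and a shared cysteine does not guarantee potency. Removing 12 more residues improves the human WNT11 inhibitor yet impairs its frog counterpart.

1. Order the aligned truncation, one about 12 residues shorter, and affordable neighbors together, because the winner is unpredictable. Add no terminal residues, which can abolish activity.
2. Give siblings equal mRNA doses dorsally. Include intact ligand and the existing inhibitor to show both directions of effect.
3. Blot a common epitope, normalize to loading, and compare with intact ligand, because scarce protein tends to inhibit weakly.
4. For Wnt11, tally left, right, bilateral and absent pitx2c separately. Absence indicates inhibition, while bilateral staining suggests excess activity. Gastrulation defects accompany either.
5. Keep an abundant, inhibitory candidate. Check for nodal1 reduction after plasmid injection, which helps spare the left-right organizer, and try rescue to support specificity.
6. Size experiments from each construct's pilot, since weaker reagents need more embryos.

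This guidance rests on one ortholog pair, so repeat the comparison for each new Wnt.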